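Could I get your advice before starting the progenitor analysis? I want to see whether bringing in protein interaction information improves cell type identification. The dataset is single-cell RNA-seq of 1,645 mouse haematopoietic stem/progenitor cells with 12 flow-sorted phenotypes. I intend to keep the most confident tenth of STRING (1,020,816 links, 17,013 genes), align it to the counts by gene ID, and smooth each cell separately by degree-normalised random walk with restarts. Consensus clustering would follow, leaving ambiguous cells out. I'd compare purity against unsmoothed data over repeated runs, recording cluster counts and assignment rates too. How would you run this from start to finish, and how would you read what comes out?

Let's ask what these methods rely on. Network propagation grew up on gene lists and bulk tumour profiles, and assumes that linked genes share biology. Progenitors meet that reasonably well through their lineage programmes. Ribosomal and cell-cycle modules could gain weight, but degree normalisation and restarts limit hub effects, and smoothing each cell separately never mixes neighbouring cells.

Consensus clustering works best on discrete types, whereas our cells form a continuum cut by sorting gates. That caps purity, but for both versions of the data. It would mislead us mainly if smoothing gained purity by splitting clusters or discarding intermediates, and we're recording both.

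So we can go ahead. We filter poor cells, normalise depth, check that the mouse identifiers map, and keep genes outside the network unsmoothed. We try several restart probabilities, choosing by cluster stability without looking at the sort labels. Then we put both matrices through identical transformation, dimension reduction and clustering. A degree-preserving shuffled network tells us whether the actual interactions matter. We score purity against the phenotypes, also comparing the cells assigned in both analyses.

We should expect broad lineage groups, probably fewer than twelve, with neighbouring stem and multipotent gates mixed and any gain modest. Higher purity at similar cluster counts and assignment rates, or more cells assigned at equal purity, means smoothing helps. Beating the shuffled network credits the interactions. Higher purity with more clusters or fewer assigned cells is only a trade-off, and no change means this network adds little for these labels.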